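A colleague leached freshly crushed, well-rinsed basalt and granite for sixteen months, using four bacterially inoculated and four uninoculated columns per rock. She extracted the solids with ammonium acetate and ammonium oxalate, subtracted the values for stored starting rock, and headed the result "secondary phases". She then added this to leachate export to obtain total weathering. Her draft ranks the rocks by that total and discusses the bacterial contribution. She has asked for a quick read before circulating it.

Rock that has just been crushed can release more to acetate and oxalate than the same rock after long weathering, even when thoroughly rinsed. The likely cause, inferred rather than directly tested, is that fresh faces, microfractures and clinging fines dissolve easily until leaching removes them. Her "secondary phases" therefore equal whatever formed minus whatever extractability was lost. That can be negative, particularly for basalt, so it could also distort her ranking. No general correction factor exists, and using raw yields would count primary material as product.

I recommend these revisions, of which the second and third matter most.

1. Confirm that stored and leached solids were extracted the same way. Each pool should be (extract molarity − reagent blank molarity) × extract volume × column dry mass / subsample dry mass.

2. Replace "secondary phases" with adjacent initial and final acetate-extractable and oxalate-extractable amounts. Describe any difference as a net change in extractability, and do not read a decline as an absence of precipitation.

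3. For each rock, obtain the bacterial effect from inoculated minus uninoculated final pools, with replicate uncertainty. Both sets underwent sixteen months of leaching, which makes this a fair relative comparison, though it cannot give absolute formation.

4. Drop the combined total, because a negative extraction term cancels measured dissolution. Give cumulative export less inputs, plus any measured biomass uptake, as a lower limit on release.

5. Examine the first months of leachate for a pulse that dies away, as expected if highly reactive material was being consumed. A future run could sample solids after that pulse, although this baseline is unproven and would overlook the earliest precipitates.

6. Image the grain surfaces and check whether extract element ratios resemble primary minerals or glass. Saturation calculations cannot settle the matter. Unless independent evidence emerges, the draft should leave secondary formation unresolved and treat final pools as ceilings on the secondary material these reagents recover.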